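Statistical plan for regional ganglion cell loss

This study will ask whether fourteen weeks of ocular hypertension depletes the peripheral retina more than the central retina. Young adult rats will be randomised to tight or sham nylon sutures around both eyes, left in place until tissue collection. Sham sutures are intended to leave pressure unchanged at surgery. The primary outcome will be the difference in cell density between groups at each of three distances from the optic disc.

Each final count reflects the eye's whole pressure history, which a surgical reading does not predict. In young Long Evans rats, snug sutures with no initial effect produce sustained hypertension in approximately half of eyes within three to five weeks. The resulting cell loss in controls biases group differences toward zero. We will assume this risk applies to our colony.

Shams will therefore be tied with visible clearance from the conjunctiva. Because some loosely tied eyes still become hypertensive, habituated rats will undergo awake tonometry weekly, between 10 am and noon, until collection. Each session's value will be the mean of two measurements within 2 mmHg, or otherwise the median of three.

A sham eye will be eligible when at least 80% of its values are below 20 mmHg. This criterion could admit milder rises, so we will report pressure traces along with the number excluded.

Ineligible eyes will be removed before counts are unmasked. Density will then be modelled on group, retinal region and their interaction, with eyes nested within rats.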